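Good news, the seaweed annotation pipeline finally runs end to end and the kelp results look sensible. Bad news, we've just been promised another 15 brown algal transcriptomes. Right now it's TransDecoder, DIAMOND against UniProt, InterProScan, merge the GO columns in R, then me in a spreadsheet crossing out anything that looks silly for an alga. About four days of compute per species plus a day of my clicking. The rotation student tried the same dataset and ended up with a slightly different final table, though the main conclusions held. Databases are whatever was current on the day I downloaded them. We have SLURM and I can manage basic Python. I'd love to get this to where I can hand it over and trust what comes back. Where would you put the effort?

I'd put the effort into replacing the spreadsheet step with a script, because it costs you a day per species and is the likeliest source of the student's differences. Apply GO taxon constraints for brown algae, then a version-controlled exclusion list built from your past deletions, with a reason for each. Log everything removed, and replace each term with its most specific allowed ancestors so proteins keep a broader, tentative label. Avoid a plant-only whitelist, since brown algae are stramenopiles and have real features, such as flagella, that it could discard.

Next, freeze UniProt, InterProScan and its data, and the GO release in a dated, read-only directory, and pin the software with Apptainer or conda. Run all species, including kelp, against that snapshot. Comparing your table with the student's before manual editing will show whether versions or settings also contributed.

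Then wrap the existing commands and R script in Snakemake, with a sample sheet and its SLURM executor. InterProScan is probably the bottleneck, so split proteins into chunks of a few thousand, strip the stop asterisks, and run them in parallel.

Have each run report BUSCO completeness, the fraction of proteins annotated and the most frequently removed terms. Skim those for exceptions to keep, since constraints can remove valid plant terms under animal-defined parents and may do likewise in algae. Before starting all 15, ask the student to run a small kelp subset from the README alone. An identical sorted table means it is ready to hand over.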